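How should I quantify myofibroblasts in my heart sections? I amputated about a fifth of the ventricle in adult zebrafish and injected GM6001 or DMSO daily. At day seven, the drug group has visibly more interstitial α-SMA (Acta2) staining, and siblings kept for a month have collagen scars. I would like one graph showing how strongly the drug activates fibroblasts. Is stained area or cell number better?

Most people would start by counting Acta2+ cells per wound area, but neither of your options measures fibroblast activation here. Fibroblasts in resected zebrafish hearts turn on postnb and fn1a/b with no detectable acta2 rise, and the additional Acta2+ cells under GM6001 are negative for a col1a2 reporter. A later scar cannot identify them.

Repeat the stain in col1a2 or tcf21 reporter fish, adding a nuclear dye and fli1a to distinguish endocardium. Include uninjured hearts and both injection groups at days three and seven. Skipping vessel-associated cells, score about 650 cells per heart for reporter and Acta2, then calculate double-positives divided by total Acta2+ cells. Expect almost zero. That expectation rests on one reporter during the first week, so check it with a second fibroblast marker.

For your graph, plot fibroblast abundance alongside postnb and fn1a/b expression in those cells. Describe your current finding as more interstitial Acta2+ cells of undetermined identity, explain why this does not establish activation, and leave out "myofibroblast-like" too.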